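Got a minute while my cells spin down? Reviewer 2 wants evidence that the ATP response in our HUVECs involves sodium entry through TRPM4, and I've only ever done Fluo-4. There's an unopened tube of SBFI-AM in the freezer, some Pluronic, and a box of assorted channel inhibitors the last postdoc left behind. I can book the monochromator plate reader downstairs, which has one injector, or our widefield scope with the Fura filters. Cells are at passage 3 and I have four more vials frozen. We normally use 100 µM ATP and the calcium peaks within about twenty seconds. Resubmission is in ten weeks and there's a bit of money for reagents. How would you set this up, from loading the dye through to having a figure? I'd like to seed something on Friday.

Use the widefield, since Fura filters suit SBFI, and build the figure around TRPM4 siRNA.

1. On Friday, seed gelatin-coated glass dishes to reach 80% confluence on Monday. Order two TRPM4 siRNAs, a non-targeting control, gramicidin and the inhibitor CBA. Skip any inherited 9-phenanthrol, which overlaps SBFI's spectrum and may not wash out fully.
2. Load 10 µM SBFI-AM with 0.04% Pluronic in HEPES-buffered saline for 60 to 90 minutes at room temperature. Wash and rest for 20 minutes.
3. Collect 340/380 pairs every three seconds, for two minutes before and ten after 100 µM ATP. Expect a smaller, slower response than calcium.
4. Spend two weeks establishing the response against buffer additions and sodium-free NMDG solution. Calibrate with 5 µM gramicidin in 0 to 40 mM sodium, balanced with potassium.
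5. In weeks three to seven, test 10 to 30 µM CBA and verified knockdown at 48 to 72 hours, staying within passage 6. Include CBA without ATP, because a blocker that shifts the baseline can mimic or hide inhibition. Repeat Fluo-4 too, since reduced calcium could itself explain reduced sodium.
6. Show traces, knockdown, calcium controls and response sizes from four or five independent cultures, with one point per culture.

If SBFI can't resolve a response by week three, try 100 µM ouabain briefly in all groups to limit extrusion, or the brighter ING-2 dye. Patch clamp with a collaborator is your fallback.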